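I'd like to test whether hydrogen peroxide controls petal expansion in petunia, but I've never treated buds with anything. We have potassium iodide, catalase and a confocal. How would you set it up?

I'd feed detached buds, which makes dosing easier.

1. Cut buds about 2 cm long, recut the pedicels underwater and stand them in 2% sucrose. Check that untreated ones open normally.
2. Pilot KI at 0.1, 1 and 5 mM against matching KCl, and peroxide at 0.1, 1 and 10 mM. Use eight buds per treatment, spread across plants, and renew solutions daily.
3. Infiltrate other corollas with catalase at about 1,000 U/mL, since it travels poorly up stems, using boiled enzyme as the control.
4. Photograph daily, then measure limb area and confocal cell size to distinguish expansion from division.
5. Confirm that peroxide changed with DAB, ideally in white flowers. Repeated KI can raise superoxide in Arabidopsis petals, though not in every tissue, so check yours against controls with dihydroethidium (40 µM, 30 minutes). If it rises, don't credit peroxide loss alone.

Trust effects shared by both scavengers, since iodide can be toxic. If detached buds stall, treat attached ones with drops containing 0.02% Tween 20.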